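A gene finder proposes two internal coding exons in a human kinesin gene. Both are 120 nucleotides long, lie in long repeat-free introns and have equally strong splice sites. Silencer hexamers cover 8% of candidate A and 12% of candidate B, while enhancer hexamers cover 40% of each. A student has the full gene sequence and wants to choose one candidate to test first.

Such predictions come both from real exons and from chance pairs of splice sites enclosing ordinary intronic sequence.

**1. Why is A's lower silencer coverage not enough to choose it?**

Its whole region might be low in silencers. Chance candidates generally match their surroundings, while real exons tend to have fewer silencers and more enhancers than theirs. That local difference separates them better, particularly for silencers.

**2. What should the student calculate?**

For each motif class, she needs (De − Di) / max(De, Di), defined as zero when both are zero. De is the fraction of sense-strand exon positions covered, excluding 3 at each end. Di is that fraction across two 100-nucleotide intronic windows, set back 20 nucleotides before the exon and 6 after it.

**3. Suppose A's flanks have 8% silencer and 40% enhancer coverage, and B's have 20% and 30%. Which goes first?**

B does. It scores (12 − 20)/20 = −0.4 for silencers and (40 − 30)/40 = +0.25 for enhancers, as a typical exon would. A scores zero twice, although weak contrast cannot exclude a young or rarely used exon.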